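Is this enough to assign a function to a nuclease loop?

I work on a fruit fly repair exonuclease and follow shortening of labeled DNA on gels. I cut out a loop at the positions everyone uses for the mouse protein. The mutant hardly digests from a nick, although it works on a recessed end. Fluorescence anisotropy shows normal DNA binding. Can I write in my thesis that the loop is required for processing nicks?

Not yet, because the standard cut may include a hinge residue that holds the DNA in position. Removing that residue alone could produce everything you see. Anisotropy reports binding without showing whether the active site is properly assembled, and an easier substrate may forgive a missing contact.

Look for DNA contacts near both endpoints in a substrate-bound structure. Failing that, look for conserved arginines or lysines at the loop's edges. Then make three kinds of construct:

- Remove just the disordered interior, sparing those residues.
- Return only the suspect residue to your existing mutant. If you have no suspect, shrink the deletion from each side separately.
- Mutate each suspect to alanine with the loop still present.

Run them alongside wild type over about three orders of magnitude of enzyme, and compare how much gives equal digestion from the nick. Activity in the first two with a defect in the third points to the hinge. A folded but impaired interior deletion supports a role for the body. Precedent is too limited to predict which you will get, and the answer covers only this assay.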